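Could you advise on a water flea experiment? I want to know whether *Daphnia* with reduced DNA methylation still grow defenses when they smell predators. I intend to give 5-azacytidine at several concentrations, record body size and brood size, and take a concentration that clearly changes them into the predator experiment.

That drug strongly demethylates *Daphnia*, but stunting cannot identify an effective dose. In some other invertebrates, it harms embryos while barely changing methylation.

Compare your concentrations with zebularine, GSK-3484862 and matched solvent controls at your intended stage, treating the alternatives as candidates only. Measure global methylation in replicate batches by shallow enzymatic methyl sequencing with conversion spike-ins.

If methylation holds steady, change the treatment. If it falls only in sick animals, seek a second method, since toxicity could alter defenses. If it falls in healthy animals, use that condition and plan replication around the measured drop.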